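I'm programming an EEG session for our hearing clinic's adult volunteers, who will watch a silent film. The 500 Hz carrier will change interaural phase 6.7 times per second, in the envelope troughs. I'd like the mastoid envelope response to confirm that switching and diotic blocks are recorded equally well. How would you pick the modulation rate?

Your timing ties one rhythm to a multiple of another, so two signals will share an address, and a measurement by address credits both to whichever you expected. Cell biologists similarly mistake the protein FRNK for a piece of a larger kinase, because a blot puts it where that piece would run.

Here, a harmonic of the switching response would pass for envelope activity. Around 40 Hz, regular switching tends to boost the peak, probably for this reason, although isolated changes can reduce it. Your diotic blocks could look needlessly suspect.

Use 80.4 Hz, with a switch every twelfth trough. Harmonics have largely faded that high, making the comparison safer. Interleave diotic blocks with equally large jumps and, since the evidence is limited, confirm that switching adds little at 73.7 and 87.1 Hz.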